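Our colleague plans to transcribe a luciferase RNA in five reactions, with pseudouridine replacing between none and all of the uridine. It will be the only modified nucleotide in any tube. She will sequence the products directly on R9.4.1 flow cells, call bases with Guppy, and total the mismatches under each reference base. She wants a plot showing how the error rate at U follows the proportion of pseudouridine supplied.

Her plan is sound. Totals by reference base become misleading when they are used to work out which base is modified. With this pore and base-caller, biotinylated cytidine raises mismatches mostly at U, just as pseudouridine does, so a rise at U in an unidentified sample could come from a modified C. Such a sample would need each position normalized to unmodified controls, followed by a comparison of the bases at the highest and lowest ranked sites.

Here, pseudouridine is the only modification going into the reactions. Its pooled signal falls at the correct base and grows with dose, which is exactly what she wants to plot. Ranking would only identify a base she already knows.

For each reaction, she should sum the mismatches over all reference U positions and divide by the summed matches and mismatches there. The reaction without pseudouridine supplies the baseline, and the base-calling and alignment settings should stay the same throughout. She can go ahead and plot the five pooled rates against the proportion supplied.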